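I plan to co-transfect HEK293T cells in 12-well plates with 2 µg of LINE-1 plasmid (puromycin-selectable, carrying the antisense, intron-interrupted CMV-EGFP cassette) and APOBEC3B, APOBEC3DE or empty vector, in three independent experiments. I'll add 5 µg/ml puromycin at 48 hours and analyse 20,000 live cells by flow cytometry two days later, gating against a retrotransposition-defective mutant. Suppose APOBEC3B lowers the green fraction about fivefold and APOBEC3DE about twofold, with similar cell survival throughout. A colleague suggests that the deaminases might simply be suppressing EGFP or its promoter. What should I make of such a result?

A transfected cell begins making APOBEC and LINE-1 products within hours, but it cannot turn green until the LINE-1 RNA has been spliced, reverse-transcribed and integrated. The deaminase is therefore present both during retrotransposition and while the new EGFP copy is expressed, so it could in principle act at either stage.

To mimic a fivefold inhibition, it would have to push about 80% of otherwise green cells below the gate. CMV-driven EGFP is generally bright and the protein is stable, so modest dimming would lose mainly the newest or weakest events. These enzymes act on single-stranded DNA and are not known as strong CMV repressors, while an integrated reporter is mostly double-stranded. Damage to the transient LINE-1 cDNA would itself be restriction of retrotransposition.

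The cell might instead lose or damage its incoming plasmid. From 48 hours, however, it needs that same plasmid to withstand puromycin, which kills most unprotected cells over the next two days. Similar survival argues against wholesale plasmid loss, general expression shutdown or APOBEC toxicity, although it would miss small changes. The cells analysed are thus comparable transfected populations, and their fluorescence records events accumulated over the preceding days.

The result is best read as inhibition of LINE-1 retrotransposition, about fivefold by APOBEC3B and twofold by APOBEC3DE under these conditions. Reporter suppression is unlikely to explain it. Co-transfecting an intronless CMV-EGFP plasmid would answer the colleague cheaply and is most useful for the smaller effect. The result does not establish that deamination is the mechanism, and ranking intrinsic potency would require comparable protein levels.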